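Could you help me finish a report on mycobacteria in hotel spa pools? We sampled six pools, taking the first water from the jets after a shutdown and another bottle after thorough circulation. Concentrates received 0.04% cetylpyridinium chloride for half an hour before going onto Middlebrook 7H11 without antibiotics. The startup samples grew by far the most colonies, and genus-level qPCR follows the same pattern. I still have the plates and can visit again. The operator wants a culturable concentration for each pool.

Hold the startup figures until you know what grew. Your pretreatment only thins out other bacteria, and water left in jet pipework may hold so many that survivors fill the plate. Mycobacteria can make up most colonies from clean water but less than a tenth from stagnant water. Their DNA may rise during shutdown too, so matching qPCR proves nothing about colony identity. Those proportions are rough expectations for tap water, and you will need to measure them for spas.

1. Repeat both collections, adding heterotrophic plate counts and disinfectant residual. Heterotrophs are your best warning. Thousands of CFU/mL are suspicious and under about 200 is encouraging, although neither is a validated limit.
2. Plate suspect water at several volumes to get 1–300 colonies per plate. Run an antibiotic-containing medium alongside, checking how well it recovers mycobacteria.
3. From every sample, including your existing plates, subculture at least 10% of colonies at random. Take more if mycobacteria prove rare, because finding none in n picks still permits a share near 3/n.
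4. Identify the isolates, which is the step that matters most. Use MALDI-TOF with bead-beating extraction, a mycobacterial library and a known mycobacterium as a control.
5. Record mycobacteria, other organisms, unidentified isolates and failed subcultures separately. Follow up unknowns by acid-fast staining or sequencing.
6. Multiply each sample's presumptive CFU/L by its confirmed mycobacterial isolates divided by its isolates analyzed. Never apply a circulated sample's fraction to startup water, or one pool's to another.
7. Give the operator both concentrations, the number analyzed and the qPCR result, then compare the pools afresh.

Do not clear a pool whose corrected count is low while its qPCR is high. Competitors can hide mycobacteria, the pretreatment kills some, and qPCR includes dead cells. Describe that culture as compromised.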